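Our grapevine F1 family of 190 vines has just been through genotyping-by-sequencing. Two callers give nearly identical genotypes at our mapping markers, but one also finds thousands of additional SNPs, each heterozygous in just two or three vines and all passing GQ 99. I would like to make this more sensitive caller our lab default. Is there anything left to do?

Two or three carriers among 190 is the warning, because a heterozygous parent transmits its allele to about half. These are probably false heterozygotes at monomorphic sites, which high GQ can pass and mapping markers cannot reveal.

Sort each caller's sites by heterozygote fraction. Below 0.2, count every minor-allele call as wrong. From 0.2 to 0.8, count minor-allele homozygotes and inconsistent parents when minor allele frequency is ≤0.37, and otherwise homozygous parents. Above 0.8, count homozygous progeny and heterozygous parents. Vary GQ, then compare these counts separately at equal numbers of middle-range calls.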